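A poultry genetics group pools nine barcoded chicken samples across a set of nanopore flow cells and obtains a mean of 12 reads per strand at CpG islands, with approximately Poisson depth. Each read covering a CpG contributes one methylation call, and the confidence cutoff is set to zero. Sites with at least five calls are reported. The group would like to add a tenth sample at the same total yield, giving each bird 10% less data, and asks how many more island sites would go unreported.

The answer follows from the two stages that produce a site's call count.

First, reads land on the site. Call their number N, which here is Poisson with mean m. Second, each read's call is accepted with some probability p, leaving V usable calls. If acceptance is independent between reads, V given N is Binomial(N, p), and summing over N makes V Poisson with mean mp.

This yields a single distribution for all sites only if they share the same p. Under a confidence filter they do not. Some positions, seemingly mostly unmethylated, appear to be ambiguous in nearly every read, so their p is close to zero even when the genome-wide average is 0.9. Islands can then lose around a tenth of their sites despite ample depth. In that case one must count sites with N ≥ 5 and V < 5 and divide by all sites, context by context.

In this pipeline, the cutoff is zero. Thus p = 1 everywhere and V = N. Adding a barcode reduces the number of molecules read from each bird without regard to how difficult any CpG is to call. The usual coverage model is therefore the right one.

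1. Rescale the mean. Sharing the yield equally among ten birds gives m = 12 × 9/10 = 10.8.

2. Write the probability of missing the minimum as the sum of the Poisson terms from zero to four: P(N < 5) = exp(−m) × (1 + m + m²/2 + m³/6 + m⁴/24).

3. Evaluate it at both depths. It is about 0.8% for m = 12 and about 1.7% for m = 10.8.

4. Subtract to obtain an additional loss of about one percentage point, and multiply by the number of strand-specific island positions if a count is wanted.

The group can plan on reporting about 98% of island sites per bird.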